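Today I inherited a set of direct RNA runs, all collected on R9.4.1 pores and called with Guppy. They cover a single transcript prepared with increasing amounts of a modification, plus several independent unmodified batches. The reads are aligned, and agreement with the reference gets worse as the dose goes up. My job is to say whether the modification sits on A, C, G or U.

I should compare every position with its own unmodified rate, then ask which bases occupy the most affected sites. Four transcript-wide totals would be quicker, but U is the shakiest call on this platform and can show the largest rise even when C is modified. Removing a pooled baseline would not rescue me, since the added errors themselves land on U. Those totals are useful only for showing dose response here.

My score will be the site's mismatch fraction, mismatches / (matches + mismatches), minus its average in the unmodified batches. Scatter between batches will tell me how much depth to require and what change counts as noise. After sorting, I will tally reference letters in the top and bottom 5%. A candidate must be more common at the top than at the bottom or across the transcript. Moving the cutoff should preserve that excess, and scoring one control against another should erase it.

I will claim only a likely parent base, remembering that 2′-O-methylation can give wrong answers. The supporting evidence is narrow, so I also want a known standard in this sequence.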